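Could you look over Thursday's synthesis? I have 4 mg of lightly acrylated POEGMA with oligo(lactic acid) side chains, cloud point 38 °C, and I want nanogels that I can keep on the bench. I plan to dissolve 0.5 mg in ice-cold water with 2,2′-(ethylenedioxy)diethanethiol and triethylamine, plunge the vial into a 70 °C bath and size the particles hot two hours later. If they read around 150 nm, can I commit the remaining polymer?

Change the mixing before you spend any polymer. Your plan will give uniform particles of about that size, but they will dissolve at bench temperature despite the two hours of heating. Delivering the ingredients from tetrahydrofuran (THF) gives a similar hot size and particles that last. The reason for the difference remains unsettled.

On Thursday, dissolve 0.5 mg of polymer, 97 µL of dithiol stock (0.97 g/L in THF) and catalytic triethylamine in 1 mL of THF. Bring 3 mL of salt-free water to 70 °C in a vented vial in the fume hood. Drip the mixture in while stirring hard, then maintain that temperature for two hours, allowing the THF to escape during the first. Make a second vial without dithiol.

Record diameter and scattering intensity in pure water at 70 °C, at 25 °C and back at 70 °C. Expect clustered particles that nearly triple in diameter when cool. Commit the remaining 3 mg, in batches of the same size, once your sample swells and shrinks again while the second vial's particles dissolve.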